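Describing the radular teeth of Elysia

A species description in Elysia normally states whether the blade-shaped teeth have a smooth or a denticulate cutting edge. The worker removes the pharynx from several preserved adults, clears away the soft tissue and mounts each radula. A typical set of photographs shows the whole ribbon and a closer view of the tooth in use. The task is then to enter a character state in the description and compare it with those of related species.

Teeth form in the ascending limb, serve in turn as the active tooth and retire into the descending limb. They need not be alike. A retired tooth may bear denticles although the active tooth has none, so one close-up can misrepresent the animal.

Lay the radula on its side and number the teeth outward from the active one. **Image the whole edge of every accessible, fully formed tooth in both limbs**, using scanning electron microscopy, since light microscopy can miss fine denticles. Record each position as denticulate, smooth or unscorable, noting damage. Tilt before accepting smoothness, and treat hidden, dirty or broken edges as unscorable.

Report denticulate teeth out of scorable teeth for each limb of each animal. Where both states occur, write "smooth or finely denticulate within one radula" and illustrate both with their positions. Use "smooth" only when neither limb shows denticles, stating coverage and resolution.

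The frequency and cause of mixed radulae are unknown, so examine several adults. A character that varies within individuals cannot separate species by itself.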